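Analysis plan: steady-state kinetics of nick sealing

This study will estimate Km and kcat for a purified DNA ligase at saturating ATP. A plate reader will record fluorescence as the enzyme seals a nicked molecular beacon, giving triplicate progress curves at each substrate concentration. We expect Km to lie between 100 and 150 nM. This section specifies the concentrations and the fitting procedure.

The primary series will comprise eight concentrations from 10 to 225 nM. We will forgo the customary reach to ten times Km because concentrated beacon can brighten late. The resulting low slopes would be expected to depress both Vmax and Km, or produce a false Ki.

A limit near 300 nM is provisional, since evidence across beacons is lacking. Additional wells at 300, 600 and 1,200 nM will locate ours. Before fitting, we will examine every trace and set the cutoff safely beneath any lag or decline in rate.

Any decline will trigger a urea-gel assay of end-labelled, quencher-free substrate across the full range, stopped early under matching conditions. Inhibition will be modelled only if product amount, calculated as fraction ligated times substrate concentration, also declines. Higher wells that are lag-free and agree with the gel will be retained.

Accepted slopes will be divided by the difference between sealed and nicked calibration slopes and fitted to v = Vmax[S]/(Km + [S]). We will report exclusions and identify kcat = Vmax/[E] as extrapolated. If Km approaches the cutoff, gel time courses will replace fluorescence.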